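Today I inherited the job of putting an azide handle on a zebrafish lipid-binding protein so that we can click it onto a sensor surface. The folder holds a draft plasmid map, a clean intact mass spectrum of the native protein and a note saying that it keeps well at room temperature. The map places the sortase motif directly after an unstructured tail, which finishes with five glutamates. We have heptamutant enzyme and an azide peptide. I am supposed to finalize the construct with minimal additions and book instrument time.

My first instinct is to approve the map because the tail is unstructured. That only tells me the motif is reachable, though. Five glutamates immediately ahead of it could leave the reaction unfinished after hours.

I will put a single glycine between the glutamates and the motif, leaving the usual one behind the motif in place. That should allow most of the protein to react in an afternoon. Ten residues of glycine and serine could bring it down to roughly half an hour, but nothing is degrading, so I cannot justify the extra length.

The basis for these estimates is slim, and they assume a huge excess of triglycine. I will therefore book enough time for a four-hour pilot at room temperature, sampled every half hour, with our azide peptide at its working concentration. From deconvoluted peak areas I will calculate product / (product + substrate + hydrolyzed protein), folding solvent adducts into each term. Where that curve flattens is where I stop. Before anything goes on a sensor, I will compare lipid binding against the native protein.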